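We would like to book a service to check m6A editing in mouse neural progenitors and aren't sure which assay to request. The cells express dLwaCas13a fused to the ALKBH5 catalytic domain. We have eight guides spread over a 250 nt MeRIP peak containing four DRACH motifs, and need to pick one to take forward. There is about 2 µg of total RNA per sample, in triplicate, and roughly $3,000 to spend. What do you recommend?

Request SELECT qPCR at all four DRACH adenosines, plus a nearby unmethylated adenosine to correct for transcript abundance. It resolves individual sites cheaply, whereas MeRIP would blur them together and transcriptome-wide GLORI on every sample would exceed your budget.

RNA is the constraint. Five reactions leave roughly 300 ng each, so ask the provider to confirm sensitivity for your transcript. Have them first test spare control RNA with and without FTO treatment, then run only the methylated sites. With a non-targeting guide, get a quote for 27 samples.

If the transcript is scarce, ask about targeted amplicon sequencing after GLORI or eTAM conversion, which also gives percentage methylation.

Pick the guide with the largest consistent demethylation, and keep the runner-up for confirmation alongside a catalytically inactive fusion. With a short linker, this editor may only reach adenosines its spacer covers, so check that some guides overlap the methylated sites before paying for the full run.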